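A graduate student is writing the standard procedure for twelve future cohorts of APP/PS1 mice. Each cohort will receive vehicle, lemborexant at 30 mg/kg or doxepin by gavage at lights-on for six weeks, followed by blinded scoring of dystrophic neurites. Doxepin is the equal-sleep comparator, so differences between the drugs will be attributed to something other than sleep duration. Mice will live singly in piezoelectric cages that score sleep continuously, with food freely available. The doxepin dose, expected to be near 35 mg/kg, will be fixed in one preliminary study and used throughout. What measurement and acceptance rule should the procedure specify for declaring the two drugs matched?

A piezoelectric floor records movement and breathing, from which software infers sleep. That inference is reasonable in untreated mice, but this comparison needs it to be equally accurate under two different drugs. Doxepin near 35 mg/kg has antihistaminergic, anticholinergic and adrenergic effects, and an awake but sedated mouse breathing regularly risks being scored asleep. Lemborexant need not produce the same error. Adjusting the dose until cage scores agree could thus build a real sleep difference into all twelve cohorts, where it would be read as a sleep-independent effect on neurites. EEG with neck EMG can separate sleep from motionless waking, and is needed only in the dose-setting study.

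The recording window also matters. Mice already sleep heavily after lights-on, so daytime totals could agree while the drugs differ in nighttime carryover or rebound. Tolerance could likewise undo an initial match. The relevant quantity is therefore full-day sleep sampled across the six weeks.

Different proportions of REM and non-REM sleep would not invalidate the match, because the claim concerns duration, and architecture remains a legitimate alternative explanation. Gavage and single housing are shared across arms, and freely available food removes scheduled feeding as a cause of waking.

Finally, a nonsignificant difference would reward a small, noisy study. Acceptance needs an equivalence margin that is small relative to the sleep gained, since ten percent of total sleep could swallow the entire drug effect. Baseline recordings will help with precision.

Specify blinded EEG/EMG scoring of baseline-adjusted 24-hour sleep in APP/PS1 mice, averaged over dosing weeks one, three and six. Declare a match only if both drugs exceed vehicle and the 90% confidence interval for their difference lies within ±25% of lemborexant's gain over vehicle, sizing the study accordingly. Piezo misclassification is an unproven risk, but I am confident that cage scores alone cannot justify this dose.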